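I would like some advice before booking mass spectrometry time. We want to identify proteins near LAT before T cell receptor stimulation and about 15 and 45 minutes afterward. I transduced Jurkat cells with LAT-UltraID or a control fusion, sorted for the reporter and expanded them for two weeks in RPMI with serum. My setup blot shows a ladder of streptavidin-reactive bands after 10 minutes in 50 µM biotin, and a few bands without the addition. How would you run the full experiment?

The biotin exposure that UltraID needs depends on the cell it is working in. In activated, expanded primary human T cells, a brief pulse may yield nothing detectable, and labeling can take ten times the dose and hours of incubation. Jurkat is a cell line, and your blot already shows that these cultures label within minutes. Stay with 50 µM for 10 minutes. Longer exposure would merge the stages you hope to distinguish.

Prepare separate replicate cultures for each time point, and add biotin at 37°C for the final 10 minutes before harvest. That means minutes 5 to 15 and 35 to 45, plus an equal pulse for unstimulated cells. Put the control fusion and untransduced cells through the same schedule, with matching samples that receive no extra biotin.

Wash repeatedly in cold buffer so that free biotin does not occupy the beads. Save some total lysate to check protein abundance, and enrich the rest. Look for known LAT partners above the control fusion before interpreting new candidates.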